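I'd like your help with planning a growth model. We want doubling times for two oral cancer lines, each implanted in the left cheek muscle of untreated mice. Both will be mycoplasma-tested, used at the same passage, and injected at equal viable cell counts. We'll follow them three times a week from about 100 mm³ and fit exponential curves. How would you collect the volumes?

Most people would first ask about unequal inocula, but your matched viable counts cover that.

I'd think about the early points, where the thing you want is a small part of the lump containing it. A method that responds to the whole will overstate that part. Leaf researchers meet this when they estimate photosynthetic malate from everything that eventually takes up a carbon label, and get too much, probably because other malate pools label as well.

With calipers, your additional pool would be normal cheek. It would lift the start of each curve, making the slope too shallow and the doubling time too long. Calipers also happen to underread larger cheek tumors, which flattens the curve further. You could even mistake a difference in tumor shape for a difference in growth.

A caliper value near 100 mm³ here can correspond to almost no tumor, regardless of blinding or repeats, and a doubling time is just fold-change in another form. Use CT throughout, with automated left-right comparison to isolate the excess tissue. Rescan some repositioned mice, and begin each fit only when volume is well above that rescan error. If you have only calipers, give up those doubling times and compare time from implantation to a large threshold.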